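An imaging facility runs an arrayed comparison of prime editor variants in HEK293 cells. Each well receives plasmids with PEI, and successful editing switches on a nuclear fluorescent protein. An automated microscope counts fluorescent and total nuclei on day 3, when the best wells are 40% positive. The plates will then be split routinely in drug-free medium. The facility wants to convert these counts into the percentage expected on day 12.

Let E be the number of edited nuclei and U the number of unedited nuclei. The odds E/U equal p/(1 − p), where p is the positive fraction. An unbiased split preserves these odds, as does equal growth. Carrying the early percentage forward therefore assumes that both groups multiply equally.

After PEI, that assumption is unsafe. High uptake favors editing but probably also kills or delays cells, so expect the percentage to slip beyond 72 hours even when the edit is stable and neutral. Each doubling that E misses halves the odds. For a later fraction q,

q/(1 − q) = [p/(1 − p)]/2^d,

and therefore

d = log2{p(1 − q)/[q(1 − p)]}.

One missed doubling would turn 40% into 25%. A single imaging day cannot determine d, however many nuclei are counted. The decline is also only lightly documented, so calibrate it locally.

1. Image every three days from day 3 to a plateau. Calculate d and retention, q/p, for each variant, and rank variants only at equal culture ages.

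2. Sort bright and dark cells from a larger parallel culture. After recovery, plate bright cells 1:1 with dark cells and separately with parental cells. Image every three days for twelve days. Odds that stay near one here but fall in transfected wells indicate a delivery effect.

3. Compare wells with and without selection for the reporter's linked marker, because the microscope scores silenced cells as unedited.

4. Repeat with low-toxicity reagents, keeping whichever leaves the most edited cells late. Some loss may persist.

5. If delivery still limits yield, use piggyBac carrying the guide and a CAG-driven editor joined by P2A to puromycin resistance, and select throughout. Integrated CMV can perform badly, possibly through silencing. When wells remain dim after a week, assay editor expression before faulting the guide.

6. If clones are wanted, first treat the pool with excision-only transposase, counterselect against thymidine kinase, and confirm removal by qPCR.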